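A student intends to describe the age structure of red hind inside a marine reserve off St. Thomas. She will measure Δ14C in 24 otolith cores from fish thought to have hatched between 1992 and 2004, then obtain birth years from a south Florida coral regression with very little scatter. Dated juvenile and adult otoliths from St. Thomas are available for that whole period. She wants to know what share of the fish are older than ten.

**1. How would her plan distort the share of old fish?**

It would understate it. North Caribbean red hind mostly read below Florida coral, probably because the regions' seawater differs. On a falling curve, a lower value matches a later year. The 1990s gap of about 5‰ makes a twelve-year-old look about ten, however small the coral's scatter.

**2. How can she find the error for her own stock?**

She should analyse about 8 to 10 St. Thomas samples formed across 1992 to 2004, mixing age-0 otoliths with adult edges and assigning each its formation midpoint. Estimated minus true age is approximately −mean(coral Δ14C − sample Δ14C) / |coral slope|. She should put the confidence limits into years the same way and see whether the differences change with time.

**3. Which curve should she then use?**

The coral is acceptable if the error is no more than about a year and shows no trend. Failing that, she should try regressing a larger set of local samples on date, with 95% prediction intervals, before reporting any share.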